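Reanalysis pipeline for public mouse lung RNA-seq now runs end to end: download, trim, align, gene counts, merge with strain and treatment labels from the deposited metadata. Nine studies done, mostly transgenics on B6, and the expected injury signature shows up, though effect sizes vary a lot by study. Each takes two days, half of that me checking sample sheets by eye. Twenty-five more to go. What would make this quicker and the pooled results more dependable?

My best move is to automate the sample sheet checks and review only flagged samples.

1. I'll pull metadata with pysradb, standardise labels and flag missing fields, duplicates and treatment confounded with batch, testing on the nine finished studies.
2. I'll verify each animal's labels from the reads, using Xist and Ddx3y for sex, transgene reads for genotype, and expressed SNPs plus Nnt exon counts for background. Deposited "B6" can conceal 6J, 6N or mixtures, and even transgenics labelled 6J can lack its Nnt deletion. Ample exon 2 reads with none from exon 9 indicate homozygous deletion, while few of either leave it unknown.
3. I'll run studies in parallel with Salmon, requantifying the first nine for consistency.
4. I'll estimate effects within each study, then pool by random-effects meta-analysis, checking whether injury model, dose, time point, substrain or Nnt status explains the spread, and whether dropping any one study changes the conclusions. I'll flag any factor confounded with lab or treatment.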